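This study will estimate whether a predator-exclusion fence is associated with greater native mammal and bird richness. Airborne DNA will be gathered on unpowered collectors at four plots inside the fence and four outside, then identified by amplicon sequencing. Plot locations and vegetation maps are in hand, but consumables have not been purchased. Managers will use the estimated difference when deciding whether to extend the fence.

All plots will use dry sterile cotton gauze extracted with DNeasy Blood & Tissue, with no kit substitutions. Paraffin gauze seems likelier to retain particles, but it, or a different kit, may roughly halve the taxa recovered and obscure a real difference. Adhesive plate seals are excluded because they cause persistent non-specific amplification. As supporting evidence is sparse, a pilot will first compare equal-sized collectors with randomly allocated kits.

Each plot will receive fifteen 7.5 cm squares on decontaminated steel rings for two days. After storage at −20°C, whole squares will undergo one hour of lysis without beads and two 50 µL elutions, with five minutes' incubation before the first spin. Human-blocked mammal PCRs and general vertebrate PCRs will start at 40 cycles, and triplicates with clean bands will be pooled.

The outcome will be native richness at equal collector numbers, compared across the fence with plots as replicates. Domestic animals will be reported separately. Rising accumulation curves will trigger further sampling, and non-detection will not be interpreted as absence.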